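A protein gel is supposed to confirm that an antibody Fab fragment has assembled from one heavy and one light chain. Two heavy chains can pair instead, giving an inactive molecule of nearly equal size. The gel shows one band, and the active concentration is overestimated.

Pulsed-field gels are used to count large bacterial plasmids. A circle, once opened by nuclease, can run alongside a linear plasmid of similar length, and it takes sequencing or specific probes to reveal both. Each method sorts by one property and misses differences in any other.

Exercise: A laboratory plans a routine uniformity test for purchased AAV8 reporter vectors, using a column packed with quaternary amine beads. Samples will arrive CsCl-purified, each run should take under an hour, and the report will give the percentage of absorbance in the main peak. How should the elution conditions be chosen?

Solution: The report equates a peak with a species, so anything eluting alongside will raise the score. Retention here corresponds to gel mobility. The equivalent of the wrong dimer or second plasmid is a full capsid displaying its normally buried VP1 N-terminus. It passes through CsCl purification, is scarcely more deamidated, and may be less potent. Tuning for one tidy peak could therefore certify a mixture as uniform.

Unlike the plasmid problem, this one may yield to a change of buffer. On a quaternary amine monolith, these AAV8 particles largely overlap the main peak without magnesium, but follow it as a distinct peak with 10 mM MgCl₂. Beads may behave differently, so compare 2, 5 and 10 mM in small runs at pH 9.0, starting with a gradient to about 250 mM NaCl. Neutralize fractions promptly and reinject them, looking for elution at the original conductivity. Probe intact particles with an antibody to the VP1-unique region, and adopt the concentration that best separates reactive particles from the main peak.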